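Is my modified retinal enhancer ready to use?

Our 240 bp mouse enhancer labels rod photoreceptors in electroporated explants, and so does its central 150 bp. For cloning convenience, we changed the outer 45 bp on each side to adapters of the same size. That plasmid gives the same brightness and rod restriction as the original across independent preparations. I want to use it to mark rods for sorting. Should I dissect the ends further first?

Use the plasmid as it is. Electroporate as before, set your gates with nonfluorescent retina, and check a rod marker in the sorted cells as you normally would.

More dissection would be warranted if your only evidence came from the bare 150 bp piece. A center that functions after trimming can fail entirely once new sequence occupies its flanks. But you have measured the full-length adapter version itself, and both strength and specificity survived. Your sorting therefore relies on a construct you have directly validated, with no extrapolation from a deletion.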